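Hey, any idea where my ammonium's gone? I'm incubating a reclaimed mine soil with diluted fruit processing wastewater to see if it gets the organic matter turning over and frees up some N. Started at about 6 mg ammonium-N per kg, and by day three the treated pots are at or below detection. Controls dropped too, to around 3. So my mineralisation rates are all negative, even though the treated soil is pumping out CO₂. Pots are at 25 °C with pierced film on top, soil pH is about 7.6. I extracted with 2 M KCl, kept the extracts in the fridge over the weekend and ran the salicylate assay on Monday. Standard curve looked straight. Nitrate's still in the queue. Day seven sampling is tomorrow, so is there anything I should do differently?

Most likely it's in the microbes. Fruit wastewater is rich in sugar and poor in N, so they take up ammonium as they grow, which fits the CO₂. Negative net mineralisation is a real result, and a few hundred mg of sugar C per kg could easily use all you had.

Nitrification comes next, and could well explain the controls. The nitrate results will tell you: if ammonium plus nitrate holds steady, it was nitrified, while a fall points to immobilisation, or denitrification if the pots are wet. Ammonia loss should be minor at pH 7.6, and a weekend in the fridge is usually fine.

Tomorrow, extract as before, but assay the same day and freeze a portion. Spike a treated and a control extract with about 0.5 mg N per litre, using standards in 2 M KCl, because a straight curve won't reveal wastewater interference. If recovery is poor, dilute or use standard additions. Check moisture and pH, and save fresh soil for biomass N by fumigation extraction.

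Keep the pots going to days 28 and 56 if you can, since N may return once the sugar runs out. For a quick confirmation, give spare treated soil 30 mg ammonium-N per kg: a jump in respiration indicates N limitation. If so, next time use less wastewater or add N.

Uptake can hide faster ammonium release, so negative net rates don't show that turnover slowed. To test that in a later run, measure gross mineralisation by ¹⁵N pool dilution in treated and control soil, piloting a few hours' interval so ammonium stays measurable.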